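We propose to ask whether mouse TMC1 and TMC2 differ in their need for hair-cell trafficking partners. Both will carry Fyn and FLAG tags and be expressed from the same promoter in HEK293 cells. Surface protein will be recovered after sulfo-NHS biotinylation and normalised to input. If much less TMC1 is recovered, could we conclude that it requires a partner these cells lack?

Reviewer's comment. This comparison assumes that two different proteins are equally open to one probe. Wherever exposure differs, the more enclosed molecule appears less plentiful. Some antibodies, similarly, leave closed assemblies of the HIV envelope protein unbound while attaching to single subunits, probably because assembly covers their site.

Here the probe needs extracellular lysines, and the assumption is known to fail. Tagged mouse TMC2 labels well, whereas mouse TMC1 labels weakly despite reaching the surface and carrying current, probably because its lysines are poorly accessible. The anticipated result could therefore be mistaken for failed delivery, and because the Fyn tag itself overcomes ER retention, even good delivery would not show whether the native proteins need partners.

Please replace biotinylation with confocal colocalisation. Give both proteins C-terminal mCherry, coexpress EGFP-CAAX, and include an ER-retained version of each. Compare thresholded Manders coefficients across independent transfections, then blot isolated plasma membranes, normalising to Na/K-ATPase and checking for ER carryover. If both methods place TMC1 at the surface, accept that it is delivered, however faint its biotinylated band.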